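The program PROFUMO separates resting brain scans into networks so that their connections can be measured. Allowed only a few components, it returns denser connections that agree less between people, probably because distinct signals are forced to share one time course.

NMR relaxation experiments can measure how tightly a protein binds a peptide. The usual fit makes free and bound signals decay equally fast. If the bound signal really decays much faster, the fit lowers the bound fraction and understates affinity, while still getting the frequency shifts right.

In both, a restriction adopted for convenience seems to resurface as a finding.

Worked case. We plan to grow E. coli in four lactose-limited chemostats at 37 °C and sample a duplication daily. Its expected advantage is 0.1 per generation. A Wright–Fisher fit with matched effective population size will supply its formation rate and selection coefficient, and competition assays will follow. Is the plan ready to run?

This plan also imposes an untested structure, whose faults can pass into the fitted values. Discrete generations, with no nutrient dependence or start-up, correspond to the few components and the equal decay rates. The formation rate, like the bound fraction, can give way while another estimate stays correct. Competition assays could therefore agree perfectly while the duplication's rate is exaggerated.

The analysis needs one addition. In yeast chemostats at this selection strength, Wright–Fisher recovers selection but overestimates formation three- to fivefold. For these bacteria, suspect a bias and measure it. Simulate the vessels from inoculation, using bacterial growth constants and known rates near your estimates. Fit those trajectories with both models, recording the ratio of estimated to true rate and how often the intervals contain the truth. Then report the chemostat estimate, or divide the Wright–Fisher rate by that ratio.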